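Whatever arrives with a sample can hinder the reaction meant to detect it. I've been reading about rapid Nanopore sequencing, where adding more DNA extract can give a poorer library. One extraction kit's elution buffer reportedly inhibits the preparation, possibly through its azide, so users cap the volume.

Likewise, enzymes that detect a sugar polymer from diatoms can give nothing in concentrated culture medium that contains it. Other polymers, concentrated alongside, possibly block them. Purifying the target restores detection, so both fields limit the unwanted cargo.

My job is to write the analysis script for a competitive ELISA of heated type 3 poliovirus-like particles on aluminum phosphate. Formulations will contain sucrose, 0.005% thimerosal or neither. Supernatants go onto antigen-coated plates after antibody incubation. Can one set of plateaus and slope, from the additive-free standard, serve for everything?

Some wells will receive cargo that the standard never carries, and that can cost signal regardless of the target. Thimerosal corresponds to the elution buffer: it reaches the plate, where it can lower the maximum and change the slope, apparently by affecting coating antigen or antibody. My assay runs backwards, however, so lost signal could disguise lost antigen.

I'll match the cargo instead of removing it. The script will require an unheated 4 °C reference for each exact formulation, preservative included, diluted identically in the same run. It will share plateaus and slope only within that formulation, flag samples that fit badly, and return 100 × reference EC50/sample EC50.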